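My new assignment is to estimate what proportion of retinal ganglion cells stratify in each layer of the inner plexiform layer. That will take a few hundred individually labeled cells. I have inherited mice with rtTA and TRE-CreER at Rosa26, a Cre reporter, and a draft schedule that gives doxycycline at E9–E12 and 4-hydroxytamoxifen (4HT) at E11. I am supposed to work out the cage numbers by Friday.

I cannot budget cages on this schedule, because it may give me almost no cells to classify. By E9, an unused Tet promoter may already be unresponsive, probably through epigenetic silencing, and raising 4HT would not replace the missing CreER. I will start doxycycline at E3, counting from the plug, and leave the injection at E11. Since the E2–E4 window is only loosely established, I will pilot it with several 4HT doses and a doxycycline-only control. Friday's estimate will be provisional until I know how many traceable cells each litter supplies.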